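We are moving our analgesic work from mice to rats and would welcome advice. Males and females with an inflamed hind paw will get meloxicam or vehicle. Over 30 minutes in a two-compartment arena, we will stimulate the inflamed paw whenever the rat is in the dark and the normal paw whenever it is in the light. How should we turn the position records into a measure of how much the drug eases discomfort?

Most people average time in light over both sexes and compare treatments, which assumes that all the controls learn to escape the stimulus. In mice, females can fail to do so under a protocol that suits males, without any obvious difference in totals. That evidence is limited and may not extend to rats, so run a pilot in each sex with uninflamed and unstimulated controls.

Score light occupancy in six five-minute blocks and calculate each rat's change from first block to last. Within each sex, vehicle rats should prefer darkness overall but increasingly give it up. Look at individual curves and the confidence interval around the mean change. If either sex stays flat, try stronger or more frequent stimulation, or prior training in each compartment, and pilot again.

Repeat this check in the main experiment. Compare meloxicam and vehicle changes, with an interval, only where it is passed. Report a failing sex as inconclusive, and pool only when both pass with similar behavior. Record crossings and withdrawal thresholds to help interpret any reduction.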